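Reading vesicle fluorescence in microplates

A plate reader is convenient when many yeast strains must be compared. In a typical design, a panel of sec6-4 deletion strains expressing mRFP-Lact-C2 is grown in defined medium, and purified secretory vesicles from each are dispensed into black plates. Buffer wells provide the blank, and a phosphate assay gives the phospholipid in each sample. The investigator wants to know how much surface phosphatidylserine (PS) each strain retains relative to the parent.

Part of each vesicle reading is independent of PS, and a buffer blank leaves that part in place. It varies with growth medium and may approach two-thirds of the parental value in synthetic medium, where a modest dimming can mean almost total loss. Evidence for that size is limited, so measure it. Include vesicles from probe-expressing sec6-4 cho1Δ cells, which cannot synthesize PS, growing every strain in one medium containing 1 mM ethanolamine. With F as fluorescence per phospholipid, retained exposure is (F of mutant − F of cho1Δ) / (F of parent − F of cho1Δ).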